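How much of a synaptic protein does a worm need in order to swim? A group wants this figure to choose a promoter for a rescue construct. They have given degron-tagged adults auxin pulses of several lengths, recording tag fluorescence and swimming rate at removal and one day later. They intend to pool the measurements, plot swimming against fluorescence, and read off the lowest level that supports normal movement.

Consider how each point arises. Protein becomes low at time a, auxin ends at T, and protein stays low for a further R hours. Total depletion therefore lasts

D = (T − a) + R.

Suppose swimming survives L hours of low protein. Its onset under continuous auxin is then a + L. Whenever

T − a < L < D,

expect normal swimming at removal and possible failure afterwards. Since L can be many hours and R can be days, this is easily satisfied. The pooled plot then pairs minimal protein with good swimming, and partly restored protein with poor swimming. Its lowest "sufficient" level would favour too weak a promoter.

The remedy is to measure each term. Obtain a and L from about 1–24 hours of continuous exposure, staggering starts to match ages. Do not borrow L from crawling or from larvae, because it depends on behaviour and stage. Bracket R for each pulse by measuring fluorescence, alongside swimming, at 0, 24 and 48 hours after removal against age-matched controls.

Accept a level as sufficient only if swimming stays normal there well beyond L. This model is a simplification, and partial depletion may act more slowly, so verify the choice in the rescue line.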